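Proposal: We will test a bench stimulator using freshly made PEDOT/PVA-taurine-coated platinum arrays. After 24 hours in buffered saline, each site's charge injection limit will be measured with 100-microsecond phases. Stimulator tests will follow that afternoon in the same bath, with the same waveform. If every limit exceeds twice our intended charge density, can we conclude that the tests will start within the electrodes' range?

Review: An earlier measurement is being used to vouch for later performance, so I looked at what happens in between. Such a figure can go out of date when processing alters the material. With this coating, drying and ethylene oxide sterilisation are expected to lower the injection limit, even while charge storage capacity looks preserved. An array bound for surgery would therefore need its baseline measured after sterilisation and rehydration.

These arrays, however, stay in one bath and are used within hours. They are neither dried nor sterilised in the interval, so the coating you measure is in the state in which you will use it. The conclusion would be sound. Take the fresh limits as your baseline and run the afternoon's tests as proposed.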